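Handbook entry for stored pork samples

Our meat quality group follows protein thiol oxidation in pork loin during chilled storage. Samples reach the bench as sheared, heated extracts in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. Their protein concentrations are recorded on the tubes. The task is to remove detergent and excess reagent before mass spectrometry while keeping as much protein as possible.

1. Use the extract at its existing pH for SP3 bead cleanup. Around nine tenths or more should bind, so adding base is unnecessary, and the N-ethylmaleimide need not be removed first.
2. Mix 200 µg of protein in 200 µl with 40 µl of carboxylate magnetic beads (50 µg/µl) for five minutes, so that they are evenly dispersed.
3. Shake with 400 µl of absolute ethanol for five minutes. Ethanol appears to deposit denatured protein on the beads as aggregates, which is why forecasts based on like charges or native solubility greatly overstate loss.
4. Separate for two minutes and assay the liquid against standards in the same mixture, because its components distort readings. Loss equals concentration times volume divided by input mass. Do this for each new product, since evidence from muscle lysates may not extend to all stored meat.
5. If loss is well over 10–20%, review background, ethanol, bead mass and DNA shearing, which are likelier causes than acidity.
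6. Wash twice in 80% ethanol to clear residual detergent, then digest on the beads.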